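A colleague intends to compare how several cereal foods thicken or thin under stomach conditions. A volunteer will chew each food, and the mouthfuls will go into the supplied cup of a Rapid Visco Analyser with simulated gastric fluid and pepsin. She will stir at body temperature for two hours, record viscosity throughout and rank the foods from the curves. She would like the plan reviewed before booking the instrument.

The plan needs a mixing check. In the smooth cup, the paddle drags chewed cereal around and mixes it poorly, so she cannot assume that her curves describe a well-mixed digest. This has been mentioned only in passing, and it is not established which foods suffer most. She should therefore interrupt a pilot of every food early and see whether a lump is travelling on the paddle.

A workable remedy is to fix three plastic strips, each 1 × 1 × 50 mm, upright and equally spaced on the inner wall. These baffles leave about 1 mm of clearance to the standard paddle. They work with 25 ml of digest at about 12.5% solids and pH 3, stirred at 120 rpm and 37 °C.

With baffles fitted, she should rank by final viscosity and treat the values as comparative, since the geometry has changed. Brief spikes should be read apart from the baseline.

I would approve the plan on one condition: if any food drags, she fits baffles, confirms mixing and runs every sample in that cup at fixed settings.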